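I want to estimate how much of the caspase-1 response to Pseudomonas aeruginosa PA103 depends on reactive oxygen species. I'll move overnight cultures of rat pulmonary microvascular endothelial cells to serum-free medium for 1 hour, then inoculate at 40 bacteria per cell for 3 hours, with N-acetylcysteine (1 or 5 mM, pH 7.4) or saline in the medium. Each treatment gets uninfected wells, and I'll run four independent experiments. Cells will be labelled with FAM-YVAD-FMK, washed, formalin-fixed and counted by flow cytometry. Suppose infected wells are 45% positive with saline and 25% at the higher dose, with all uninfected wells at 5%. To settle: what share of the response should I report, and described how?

Let's follow one endothelial cell. It loses serum for an hour, then spends three more with bacteria before labelling and fixation. That is mild deprivation, and our 5% background shows that neither it nor neutralised N-acetylcysteine triggers much signal alone.

Once bacteria attach, PA103 injects ExoU, which damages membranes. Our cell might activate caspase-1, or rupture and be lost in the washes. Could selective loss create the difference? The drug would have to remove about 60% of the positive cells while sparing the negatives. An antioxidant is more likely to protect them, so that is unlikely, though we should collect floating cells too. In recovered cells, the probe binds covalently, so the signal survives washing and fixation.

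Our cell also experiences N-acetylcysteine as a general thiol reductant, and the bacteria share that exposure. This limits how specifically we can name the mechanism, but leaves the measured inhibition intact.

Subtracting background, we have 40 percentage points with saline and 20 with drug. We should report that 5 mM N-acetylcysteine reduced the infection-induced increase in FAM-YVAD-FMK-positive cells by about 50% at three hours, consistent with reactive oxygen species contributing to caspase-1 activation. We call that half N-acetylcysteine-sensitive, without assuming the remainder is independent of oxidants.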